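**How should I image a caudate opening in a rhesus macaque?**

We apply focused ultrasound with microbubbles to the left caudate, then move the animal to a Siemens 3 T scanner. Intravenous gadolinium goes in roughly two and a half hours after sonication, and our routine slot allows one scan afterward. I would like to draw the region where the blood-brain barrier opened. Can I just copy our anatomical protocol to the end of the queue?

**Best answer:** Spend that slot on T1-SPACE, a T1-weighted 3D variable-flip-angle turbo spin echo sequence. Use TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels, with echo train settings from the vendor's T1 preset.

Your anatomical protocol is probably MPRAGE, whose strong tissue contrast can hide faint caudate leakage. FLASH evens out the background, but gadolinium is still circulating, so bright vessels can end up inside your outline. In SPACE, moving blood loses signal along the echo train while gadolinium in tissue stays bright.

Run MPRAGE before injection for registration. Give 0.1 mmol/kg, wait a fixed delay chosen from pilot scans, and acquire SPACE. Register it and trace enhancement along the entire beam, including the putamen. Large vessels should be dark and the right caudate free of similar spots. View each spot in three planes to exclude slow veins and choroid plexus.

The evidence is limited and visual, and labs report mixed results. Book a few longer sessions to compare it with a post-contrast gradient echo scan, alternating which runs first.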